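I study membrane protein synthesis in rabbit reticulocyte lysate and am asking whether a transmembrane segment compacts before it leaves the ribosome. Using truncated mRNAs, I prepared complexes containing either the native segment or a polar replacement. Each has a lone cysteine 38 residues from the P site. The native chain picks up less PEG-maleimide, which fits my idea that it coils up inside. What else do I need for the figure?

You need a positional series for both chains. Emerged cysteines can plateau at different labelling levels in different constructs, so your weaker band may have nothing to do with coiling.

Test single cysteines every five residues from 20 to 45, continuing until both a floor and a plateau appear. Scale each chain's labelled fractions to its own plateau. Compaction is supported if the native curve crosses one half farther from the P site.

Boundaries from one bacterial peptide may not transfer to rabbit ribosomes, so calibrate with compact and extended references in your lysate.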